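To measure chlorine, a mass spectrometer can detect its reaction with lead-containing ions. Dividing by those ions seems a sensible correction for interference. However, phosphorus depletes them more than it reduces the chlorine signal, probably because its products still react, and chlorine is overestimated. Any correction misleads when its reference suffers losses that the measurement escapes.

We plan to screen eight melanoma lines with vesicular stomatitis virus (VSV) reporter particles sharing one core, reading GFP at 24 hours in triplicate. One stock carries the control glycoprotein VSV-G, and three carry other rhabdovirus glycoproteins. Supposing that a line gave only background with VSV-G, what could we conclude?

Here too, one signal is being asked to speak for others, although it has vulnerabilities of its own. VSV-G corresponds to the lead ions, and trouble with its particular entry route corresponds to phosphorus. Dividing by it would exaggerate the other scores, and rejecting the line could lose real positives.

We could conclude only that VSV-G delivery was undetected. Such lines can admit other glycoproteins efficiently, so run all four stocks against each line's background wells. Reproducible signal from any one shows that the core works, and that VSV-G is probably blocked at entry. Keep that line and report each envelope separately. If all four remain negative at 72 hours, call it unresolved.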